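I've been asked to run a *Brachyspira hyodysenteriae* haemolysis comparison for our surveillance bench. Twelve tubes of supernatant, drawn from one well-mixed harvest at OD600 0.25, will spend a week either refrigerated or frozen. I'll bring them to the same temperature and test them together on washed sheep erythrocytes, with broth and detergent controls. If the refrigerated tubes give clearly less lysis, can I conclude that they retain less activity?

I'd be calling samples weak from just one harvest density. A fixed setting can distort a ranking when the candidates do their best at different settings. Strains of this species can differ in that way: an isolate that is weak on agar and at 0.25 may be fully haemolytic near 0.55, so it needs the denser test before anyone records it as weak.

For that to mislead me, though, my groups would have to come from cultures that respond differently to density. All twelve tubes come from one harvest. They share a strain, a growth history and a starting activity, and differ only in storage.

I'll harvest at 0.25 as planned and calculate percentage lysis as 100 × (sample − broth)/(detergent − broth). A gap well beyond the scatter between tubes will mean that refrigeration preserved this supernatant less well than freezing.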